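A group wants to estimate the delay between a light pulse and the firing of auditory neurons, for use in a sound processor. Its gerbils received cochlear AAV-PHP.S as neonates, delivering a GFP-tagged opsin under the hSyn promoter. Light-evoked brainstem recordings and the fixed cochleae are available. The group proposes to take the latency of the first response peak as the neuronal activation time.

Such ears can express opsin in most inner hair cells, despite hSyn. Light may therefore excite neurons directly or through a synapse, which adds delay. Interpreting latency thus requires the labelled hair cell fraction, positive divided by total. Because these cells circle the modiolus, thin axial sections yield a tiny denominator. It follows that sections should lie perpendicular to that axis, about 220 µm thick, capturing rows with their neurons. Immunostain and count both populations. If hair cells are positive, check latency in kanamycin-ablated ears, since evidence on their contribution remains slight.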